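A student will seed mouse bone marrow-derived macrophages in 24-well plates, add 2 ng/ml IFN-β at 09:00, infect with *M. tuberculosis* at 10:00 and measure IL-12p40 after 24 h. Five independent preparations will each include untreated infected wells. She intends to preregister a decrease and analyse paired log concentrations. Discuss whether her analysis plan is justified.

Model answer: She is committing to a direction for a modulator given ahead of a stimulus. Such predictions can fail when cells have long enough to change state in between. In these macrophages, 8–12 h of IFN-β beforehand turns suppression of p40 and TNF-α into enhancement, even as IL-10 rises. Priming is the probable explanation.

Her interval, however, is one hour. For this dose, cell type and bacterium, leads of 0–2 h lower p40, so her prediction rests on a matching schedule. She should preregister the decrease, calculate one treated-to-untreated log ratio per preparation, and report the mean with its confidence interval, as planned.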